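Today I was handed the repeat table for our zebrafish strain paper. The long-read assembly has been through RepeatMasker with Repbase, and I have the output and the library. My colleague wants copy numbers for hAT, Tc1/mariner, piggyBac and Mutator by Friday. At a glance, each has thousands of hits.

I could sum by the classification column, but that column only repeats the library's labels. One wrongly named consensus would misassign all its copies, however strict my score cutoff. Repbase's zebrafish Mutator entries have lacked transposase support, so that whole row is in doubt. Releases change, so I need to check ours.

I'll pull every contributing consensus, translate it in six frames, and compare it with trusted transposases, including diverse Mutator-like elements and the related hAT and P groups. The entries under test stay out of my references. Then I'll profile-align candidates to their superfamily's curated DDE catalytic domain, looking for all three catalytic residues and the surrounding conserved blocks. Doubtful ones that align go into a maximum-likelihood tree.

A family without a transposase passes only if shared termini and target site duplications tie it to a validated family. I'll also search the assembly with tBLASTn and vet anything new.

Only then will I count. If no Mutator family passes, the cell reads "none confirmed", with the raw number footnoted. That wouldn't prove absence, since old elements can lose the domain.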